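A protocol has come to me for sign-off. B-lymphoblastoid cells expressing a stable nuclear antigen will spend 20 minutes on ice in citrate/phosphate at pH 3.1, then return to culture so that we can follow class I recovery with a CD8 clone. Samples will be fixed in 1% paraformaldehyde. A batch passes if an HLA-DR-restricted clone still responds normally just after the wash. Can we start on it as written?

The pass criterion relies on something being immune to the treatment. If that immunity was only ever established under different conditions, the control may respond just as the target does, and a successful treatment gets scored as damage.

Here the supposedly immune thing is class II, which is known for withstanding washes of one to three minutes. With this protocol I expect the DR response to collapse. We'd discard good batches, or weaken the wash for no reason.

So it needs changing. Twenty cold minutes at pH 3.1 can take away essentially all recognition of class II as well as class I, while these cells survive and present again. Why it differs from the brief wash isn't settled. I'll judge batches by viability after stripping and reculture, and by whether peptide-pulsed stripped cells stimulate the clones. The DR clone can become a second recovery readout. If it starts near background, following it against unstripped cells for several days will give class II replenishment directly, free of the days-long lag that antigen induction can bring.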